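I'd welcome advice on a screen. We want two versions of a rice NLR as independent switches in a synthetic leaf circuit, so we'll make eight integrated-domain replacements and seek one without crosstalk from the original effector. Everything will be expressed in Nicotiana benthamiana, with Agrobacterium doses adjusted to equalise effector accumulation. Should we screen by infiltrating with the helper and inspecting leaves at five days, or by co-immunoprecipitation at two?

Most people would first worry that one effector will be far more abundant than the other, but your adjusted doses deal with that. I'm more interested in the fact that you replace a single module, while one of your readouts pools interactions over the entire protein. When two things can each sustain a signal, taking one away tells you little about its importance. A bacterium can lose an acid receptor and still retreat from acid, because another covers for it, and only the double deletion reveals what either does.

Here the cover could come from the receptor backbone that all eight chimeras share. A pull-down would then report crosstalk in switches that are functionally independent, and you would discard them. The evidence comes from only two rice receptors, but association outside the integrated domain is real. After a swap, the original effector can still co-immunoprecipitate even though binding to the purified replacement is undetectable and no response follows.

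So screen on the leaves. Keep chimeras that give cell death with the new effector and none with the original, using no-effector and no-helper controls. Clone a domain-deleted receptor along with the eight, and include it beside wild type from your first pull-down onward. If the original effector comes down with that construct too, its band is no reason to drop a chimera that passes the leaf test.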